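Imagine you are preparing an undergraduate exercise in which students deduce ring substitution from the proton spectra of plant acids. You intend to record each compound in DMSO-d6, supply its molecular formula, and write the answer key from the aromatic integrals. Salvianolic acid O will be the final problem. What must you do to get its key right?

**Why could the planned key be wrong?**

This compound's spectrum in DMSO-d6 lacks one aromatic and one oxymethine signal, so a ring bearing three substituents can seem to bear four.

**How do you catch and correct that?**

Compare the C–H integrals with the formula's hydrogens minus OH and COOH. When they fall short, add a few microlitres of D2O to the same tube and repeat the acquisition. Both protons appear as broad singlets, which must be counted.

**What belongs in the exercise?**

Supply both spectra, require the recount, and key that ring as trisubstituted.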